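A microbiologist naturally assumes that more antibiotic in an agar well will clear a wider zone of bacteria, or at worst an equal one. With a hydrophobic peptide, however, the zone can vanish at high doses, for unknown reasons. The useful range of a water-shy substance can have an upper end as well as a lower one.

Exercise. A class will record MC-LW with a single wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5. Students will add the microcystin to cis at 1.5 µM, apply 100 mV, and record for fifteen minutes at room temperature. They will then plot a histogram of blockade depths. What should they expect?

Solution. Once again a hydrophobic material is being tried at one large dose, which may lie beyond its best response. MC-LW corresponds to the antibiotic, and clean events to the zone. Expect a sparse, confused histogram, easily misread as weak capture.

The form of the failure is particular to this pore. Aerolysin takes up microcystins efficiently and is slow to let go. In excess they produce two-level blockades that often do not clear, perhaps because aromatic groups stick or two molecules enter in turn. MC-LW can do this at only 50 nM.

The class should use at most 25 nM, as for MC-LY, although MC-LR works at 50 nM. They should also apply 160 mV to shorten each stay. If counts remain low, they should examine the raw current, dilute if blockades step or stick, and otherwise keep recording.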